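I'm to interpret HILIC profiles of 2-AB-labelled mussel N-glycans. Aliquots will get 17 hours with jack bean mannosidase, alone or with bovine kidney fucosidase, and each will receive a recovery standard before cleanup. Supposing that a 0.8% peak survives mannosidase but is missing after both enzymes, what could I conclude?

Loss during cleanup comes to mind first, but the recovery standard would reveal that. What bothers me more is equating a vial of natural extract with its principal ingredient. Unlisted differences between lots get attributed to whatever is on the label. One lot of the inhibitor antimycin A can arrest cells that other lots barely affect, and the reason is unknown.

My vial could hold up to about 0.2% β-N-acetylglucosaminidase. With insect glycans, that seems enough to remove GlcNAc caps overnight and open the arms to mannosidase. I should suspect it in mussels too, where it would make me see too much fucose.

So I couldn't conclude that the peak is fucosylated. I'd record it as "mannosidase-resistant, possibly GlcNAc-terminated" and omit it from the fucose total. To settle it, I'll digest a fresh aliquot with glucosaminidase alone, which should shift a capped glycan, and get a mass to distinguish fucose (146.06 Da) from GlcNAc (203.08 Da).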